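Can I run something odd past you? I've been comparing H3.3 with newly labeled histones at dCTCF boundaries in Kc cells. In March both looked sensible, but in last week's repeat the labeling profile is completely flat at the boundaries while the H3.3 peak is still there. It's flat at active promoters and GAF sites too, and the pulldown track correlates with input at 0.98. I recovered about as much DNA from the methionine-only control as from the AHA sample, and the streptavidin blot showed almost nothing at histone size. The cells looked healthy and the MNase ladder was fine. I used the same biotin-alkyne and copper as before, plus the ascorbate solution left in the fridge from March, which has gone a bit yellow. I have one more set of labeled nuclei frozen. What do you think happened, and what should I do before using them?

The click reaction almost certainly failed because the ascorbate had oxidized. Yellowing indicates degradation, and without enough reductant you don't generate the Cu(I) that attaches biotin to AHA. That explains the blank blot, the equal recovery from the methionine control and a track that looks like input. The H3.3 ChIP doesn't depend on this chemistry, and the flat profile says nothing about boundary turnover.

Keep the last nuclei frozen until you have a working test reaction.

1. Make sodium ascorbate fresh in water, for example at 100 mM, just before use. The powder should be white or nearly so and the solution essentially colorless.
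2. Test it on something expendable, such as lysate from newly AHA-labeled Kc cells, alongside a methionine control. Compare old and fresh ascorbate at your March concentrations, adding it last, and run a streptavidin blot. Signal only with AHA and fresh ascorbate confirms the diagnosis.
3. If both fail, replace the biotin-alkyne and copper, and check that the buffer contains no EDTA, EGTA, DTT or azide. Include a known biotinylated protein to check the blot. If a known azide-labeled protein clicks but your lysate doesn't, look at the AHA stock and methionine depletion.
4. Once that works, thaw a small portion of the nuclei if they are aliquoted, or use any unclicked leftovers from the same labeling, to confirm that they contain AHA. If there is only one tube, wash the nuclei into compatible buffer, click them, and blot a few percent before proceeding to the pulldown. A weak result leaves you the option of washing and repeating the click.
5. Before sequencing, look for a histone-sized biotin signal, recovery clearly above the methionine control, and qPCR enrichment at a couple of promoters or GAF sites that were strong in March. Don't use the dCTCF boundaries as positive controls, since even in a good pulldown, labeling there can dip below neighboring chromatin despite the H3.3 peak.

The frozen nuclei are probably fine, since AHA is stable in storage and the failure most likely came after labeling.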